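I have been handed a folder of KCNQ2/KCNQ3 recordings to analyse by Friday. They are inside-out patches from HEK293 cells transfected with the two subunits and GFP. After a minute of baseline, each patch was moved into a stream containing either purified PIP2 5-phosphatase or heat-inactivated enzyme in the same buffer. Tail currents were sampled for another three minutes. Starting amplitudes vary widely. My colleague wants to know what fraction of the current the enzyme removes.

My instinct is to normalise each patch to its own baseline. Could the enzyme have altered that baseline already?

That happens when cells express a recruitable phosphatase such as Pseudojanin. It is active before rapamycin arrives and, with its anchor, can remove nearly all of a sensitive current such as KCNQ1/KCNE1. Experience varies between labs, so anyone using that system should check uninduced current density against phosphatase-dead controls before believing a ratio.

These cells expressed only the channel and GFP, though. The enzyme came from the perfusion line after the baseline was recorded, so it cannot have acted earlier. Ordinary normalisation is right, and I will proceed as follows.

1. I will check seal stability and subtract leak, using the same rules for both groups.
2. I will average peak tail current over the last 20 seconds before the solution switch and call that the before value.
3. I will average the last 20 seconds of the three-minute exposure for the after value. Using identical windows matters because excised patches can run down on their own.
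4. For each patch, I will calculate R = after / before. This handles the spread in starting amplitudes, which I expect because patches contain different numbers of channels.
5. I will calculate the fraction removed as 1 − (mean R with active enzyme / mean R with inactivated enzyme). This comparison carries the most weight, since it allows for rundown and buffer effects.
6. I will plot the time courses and individual ratios, then report the estimate with a confidence interval and the number of patches.

If the current is still falling at the end, I will describe the result as inhibition at three minutes and say that it had not reached a plateau. The folder already holds everything I need.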